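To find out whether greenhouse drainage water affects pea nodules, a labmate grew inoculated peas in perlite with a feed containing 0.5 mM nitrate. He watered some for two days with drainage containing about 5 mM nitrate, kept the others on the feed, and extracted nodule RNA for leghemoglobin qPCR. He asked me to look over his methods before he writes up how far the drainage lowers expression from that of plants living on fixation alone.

The natural first move is to divide expression in the feed group by expression in the drainage group. However, neither group lived on fixation alone. A dose mild enough for good nodulation can still repress leghemoglobin, and if the feed has halved a transcript, a sixfold fall will look threefold.

I would repeat the work with peas given no nitrogen from inoculation onward. Once the nodules are active, leave one set on that solution and give the others drainage, 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl for two days. The last two help separate nitrate from salt and other drainage ingredients. Collect everything at one age, assay the genes individually against two stable references, and use the nitrate-free set as the baseline.

In Lotus japonicus, brief exposure to 0.5 mM can cost a sensitive transcript half its abundance or more, but pea may differ. He can check by calculating the fraction lost, 1 − (level at 0.5 mM / level at 0 mM). Any claim about fixation itself needs a separate measurement.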